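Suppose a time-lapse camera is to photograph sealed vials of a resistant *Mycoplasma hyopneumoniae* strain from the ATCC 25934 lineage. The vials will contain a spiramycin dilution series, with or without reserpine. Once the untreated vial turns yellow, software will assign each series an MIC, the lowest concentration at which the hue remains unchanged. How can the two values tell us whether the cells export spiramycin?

Hue follows growth. Hence R = (MIC without reserpine)/(MIC with reserpine) can rise through either blocked efflux or independent growth inhibition.

Interpreting R requires removing the second contribution. In this lineage, adding the customary 20 µg/mL inhibits antibiotic-free growth, whereas 5 µg/mL preserves growth and still permits large shifts. This is established in one medium, so others need a tolerance check.

Therefore, use 5 µg/mL with equal solvent in both series, and require reserpine-only, solvent-only and untreated vials to turn together. Then take a reproducible R ≥ 4 as suggesting efflux.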